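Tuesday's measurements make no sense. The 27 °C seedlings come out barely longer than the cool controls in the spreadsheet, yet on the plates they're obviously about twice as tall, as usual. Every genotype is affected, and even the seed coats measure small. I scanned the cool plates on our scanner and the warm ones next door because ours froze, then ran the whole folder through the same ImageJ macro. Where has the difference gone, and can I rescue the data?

The scanner next door almost certainly used a lower resolution, and your macro applied one scale to everything. The small seed coats give it away. Scanning at 300 rather than 600 dpi, for example, would cancel a twofold difference.

Your data should be recoverable. Check the dpi in the original files, or compare the plate's width in pixels between sets. Multiply the warm lengths by the cool plate's pixel width divided by the warm plate's, measuring the dish itself. Seed coats should then match.

If the macro uses pixel-based size filters or smoothing, rerun each set with appropriate settings and its own scale instead. Untick Global in Set Scale and check for a hard-coded value. Including a ruler in future scans makes this easy to catch.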